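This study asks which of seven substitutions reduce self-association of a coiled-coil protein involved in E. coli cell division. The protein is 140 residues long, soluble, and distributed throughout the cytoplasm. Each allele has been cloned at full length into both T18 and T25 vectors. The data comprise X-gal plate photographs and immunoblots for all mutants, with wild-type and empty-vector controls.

We will analyze the full-length fusions directly. Such fusions can conceal weakened binding when a periplasmic domain is tethered to the membrane, and that case calls for expressing the domain without its anchor in the cytoplasm. This protein is already soluble and cytoplasmic, so there is no anchor to remove and no reason to truncate it.

Plates will count if wild type is blue and empty vectors are pale. Mutants that are reproducibly paler at normal protein abundance will be scored as having reduced self-association. Poorly expressed mutants will be reported as inconclusive.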